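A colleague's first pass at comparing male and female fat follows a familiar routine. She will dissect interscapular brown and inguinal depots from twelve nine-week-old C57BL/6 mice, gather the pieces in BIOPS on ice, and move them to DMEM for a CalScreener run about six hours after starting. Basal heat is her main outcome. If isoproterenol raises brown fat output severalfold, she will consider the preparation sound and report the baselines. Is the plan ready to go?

The holding step needs to change. Mouse brown fat kept for six hours in iced BIOPS loses about half its basal heat output, and the usual equilibration in assay medium does not bring it back. Changing only the solution is not enough, because iced DMEM lowers basal output in both brown and inguinal fat. Cold holding triggers the loss, though the mechanism is unsettled. DMEM at 37 °C largely preserves the baseline in both depots and keeps brown fat responsive to agonist.

Her acceptance test would also pass the affected tissue. Brown fat with a depressed baseline still responds vigorously to isoproterenol. Since fold change is stimulated output divided by basal output, the loss actually makes the preparation look better.

The revised procedure is as follows.

1. Make high-glucose DMEM with GlutaMAX, HEPES and 1% BSA, and bring it to 37 °C before any dissection.
2. Take males and females alternately so that their waiting times are similar, and write down when the first tissue comes out.
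3. Cut brown fat into pieces of about 4–22 mg and inguinal fat into pieces of about 40–175 mg. Record every weight.
4. Immerse each piece at once and keep it at 37 °C for no more than six hours. This step makes the greatest difference to her result.
5. Load all explants together in DMEM, including blanks that contain only medium.
6. Equilibrate for 30 minutes, then let the signal stabilize for 15 minutes.
7. Record heat, subtract the blanks and divide by tissue mass. Compare the sexes on absolute output per gram, separately for each depot, and report the isoproterenol readings in the same units.

She can keep her animals and her single run. She should replace the iced BIOPS with a rack of DMEM at 37 °C and have the plate loaded by the six-hour mark.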